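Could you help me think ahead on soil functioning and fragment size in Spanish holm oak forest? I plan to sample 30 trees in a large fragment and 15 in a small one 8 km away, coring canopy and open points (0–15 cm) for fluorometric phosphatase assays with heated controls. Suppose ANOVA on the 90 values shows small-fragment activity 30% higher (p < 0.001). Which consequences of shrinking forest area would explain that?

You couldn't attribute that result to any consequence of shrinking forest area. It would suggest that these two sites differ in phosphatase activity, but with one fragment of each size, area is inseparable from everything else that distinguishes them.

The p-value looks persuasive, so I would ask what the 90 values actually replicate. Canopy and open cores are paired around the same tree, and trees within a fragment share soil and history. Treating them as independent probably overstates your confidence even in the site difference. A model allowing for tree and spatial position would help with that, but for fragment size you would still have one replicate per class, and no analysis can repair this.

This would matter little if comparable forests normally differed by far less than 30%. However, phosphatase responds strongly to organic matter, pH, moisture and phosphorus availability. Two woods 8 km apart could easily differ that much because of parent material, slope, grazing or past cultivation, in either direction. Heated controls account for non-enzymatic background in the assay and do nothing to separate these causes.

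There are plausible routes from small area to higher activity. Trees near edges may face less competition and supply more litter and root carbon, while nitrogen drifting from fields could increase demand for phosphorus. These would remain hypotheses that your comparison had not tested.

I would spread the same effort over more fragments, for example five large and four small, with five trees each and paired canopy and open cores, which still gives 90 samples. Intersperse the size classes across similar geology and management, and record pH, organic carbon, moisture and distance to the edge. Then fit size and cover as fixed effects, with trees nested within fragments as random effects. If only these two fragments are available, present the work as a comparison of two sites.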